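An immunologist seeing equal cytokine release from macrophages given mutant or parent bacteria would assume that the strains are equally stimulating. Yet the cells can swallow more of the mutant, which probably conceals its weaker effect per bacterium. An incidental advantage can make up a poor candidate's score.

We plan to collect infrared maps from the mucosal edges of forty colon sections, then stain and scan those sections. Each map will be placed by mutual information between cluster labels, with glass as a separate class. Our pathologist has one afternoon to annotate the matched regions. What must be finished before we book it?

The annotations depend on ranking windows that differ in more than fit, so a poor match could be lifted too. Glass supplies the lift here, as uptake probably does for the mutant. Mutual information credits tissue lying on glass, despite the separate class, so maps drift toward background and the wrong regions get annotated. Before booking:

1. Mark background in both images, using raw integrated absorbance and near-white stain pixels.
2. Calculate the fractions that are background in both (b) and in only one (m).
3. Maximize restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25, dropping the last term if b = 0. This discourages tissue–background pairs without constraining tissue pairings.
4. Confirm that m is small and the crypts overlap.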